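A faint oxidized band on a blot of the enzyme PTEN seems to mean little oxidation. After S-nitrosocysteine treatment, however, a common antibody detects the oxidized protein poorly, probably because its binding site is masked. Much of the enzyme can change without appearing in that band.

An antibody against the DNA base hydroxymethylcytosine can also overlook its target. It binds when the opposite strand's cytosine is methylated, but barely when that cytosine is unmodified, for unknown reasons. In both cases, a test that works on one version of something fails on another.

Exercise.

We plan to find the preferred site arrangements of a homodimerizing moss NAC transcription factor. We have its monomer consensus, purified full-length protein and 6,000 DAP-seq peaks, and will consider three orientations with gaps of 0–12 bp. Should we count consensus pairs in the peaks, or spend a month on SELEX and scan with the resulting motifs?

Solution. Counting pairs applies one definition of a half-site in every context, so any context that changes the half-site will look empty. The consensus is our antibody, and the adjoining subunit, like the opposite strand, may determine whether the target is recognized. Tight arrangements could therefore rank falsely low. This happens in some plant MYBs, but for a NAC it is only a suspicion. Nor can we treat the sample to restore detection, as we might by separating DNA strands. The search itself must change.

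Choose SELEX. At gaps of about 0–1 bp, one half can prefer entirely different bases, so paired consensus strings can miss even the commonest dimeric site. Select from long random inserts, and learn whole-site matrices without making either half match the monomer. Scan real and shuffled peaks, starting at p = 0.00001. If an enriched matrix has an unusual half, change that half's informative bases and rescan. Matches should fall sharply if it contributes.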